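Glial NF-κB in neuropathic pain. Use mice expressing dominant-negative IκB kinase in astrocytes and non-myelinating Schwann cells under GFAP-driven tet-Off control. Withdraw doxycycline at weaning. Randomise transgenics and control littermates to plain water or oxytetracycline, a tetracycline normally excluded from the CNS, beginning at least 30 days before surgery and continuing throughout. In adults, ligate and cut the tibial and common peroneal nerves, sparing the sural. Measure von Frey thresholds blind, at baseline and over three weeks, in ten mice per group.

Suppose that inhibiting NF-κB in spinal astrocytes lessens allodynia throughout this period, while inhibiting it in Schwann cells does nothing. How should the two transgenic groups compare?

I first need to work out where the inhibitor is expressed. With tet-Off, withdrawing doxycycline allows expression, so transgenics on water have NF-κB inhibited in both astrocytes and Schwann cells. Oxytetracycline switches the transgene off peripherally and leaves it on in astrocytes. The groups therefore differ only in Schwann cells, which by assumption do nothing.

My main concern is that nerve injury makes the blood-spinal cord barrier leakier for roughly a week, which could let oxytetracycline silence the astrocytic transgene. To erase protection, enough drug would have to enter to shut down transcription, and stay long enough for the existing inhibitor to decay. Tet-Off is sensitive, so I can't exclude some suppression. But oxytetracycline is polar, poorly absorbed by mouth and less potent than doxycycline, the leak is partial and temporary, and the astrocytes reach surgery already stocked with inhibitor. A brief, partial dip seems much more plausible than three weeks of lost protection.

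I also ask what else could move a von Frey threshold, which reports only the force that triggers withdrawal in the spared sural territory. Oxytetracycline might raise it through anti-inflammatory or gut effects, mimicking protection. But it would have to relieve a very robust allodynia substantially, and the treated control littermates would reveal that. If astrocytic inhibition were absent altogether, the treated transgenics would fall to the same low thresholds as those controls, so the design can distinguish the outcomes.

I expect the two transgenic groups to look about the same. From similar baselines, both should show less allodynia, meaning higher withdrawal thresholds, than their matched controls throughout the three weeks. Oxytetracycline should not abolish the protection.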